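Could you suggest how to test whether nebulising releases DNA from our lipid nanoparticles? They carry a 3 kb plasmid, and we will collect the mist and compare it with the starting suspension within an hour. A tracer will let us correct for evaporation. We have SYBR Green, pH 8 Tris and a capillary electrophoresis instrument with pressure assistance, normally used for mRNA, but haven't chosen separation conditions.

Most people would worry first about the nebuliser concentrating the sample, but your tracer covers that.

I would think harder about telling two very different objects apart solely by how fast they travel. Speed reflects several properties at once, and differences between them can cancel. Structural biologists see something similar when a compact protein of six subunits leaves a sizing column where four would be expected, and is given the wrong identity.

Your two objects are naked plasmid and loaded particles, which also fluoresce, apparently because dye gets inside. At pH 8 their mobilities are close. On bare silica at +10 kV with pressure, conditions that resolve free mRNA, plasmid arrives with the particles. You could see no new peak after nebulising and wrongly declare that nothing had leaked.

For DNA, suppress electroosmotic flow and reverse the polarity. Rinse for one minute with a dynamic neutral coating, fill with 25 mM Tris containing 1:10,000 dye, and start at −10 kV with 0.6 psi forward pressure. Free DNA then arrives well ahead of the particles, an observed behaviour that charge alone wouldn't predict. Detection limits aren't yet established, so spike the starting suspension with the smallest release you care about and check that you can see it.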